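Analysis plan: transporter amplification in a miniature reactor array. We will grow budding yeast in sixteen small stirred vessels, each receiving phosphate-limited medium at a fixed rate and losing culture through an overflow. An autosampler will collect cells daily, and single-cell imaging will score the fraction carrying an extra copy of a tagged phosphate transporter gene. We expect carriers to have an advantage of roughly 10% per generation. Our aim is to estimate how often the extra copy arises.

These vessels operate as chemostats, so we will fit each trajectory with a stochastic chemostat simulator covering nutrient-limited division, washout and mutation from inoculation onward. At this selection strength, a Wright–Fisher fit can recover the advantage yet inflate the formation rate roughly three- to fivefold, with credible regions that exclude the truth. Neither matching effective population size nor fitting closely prevents this. That factor is thinly established and may differ in our reactors. Any Wright–Fisher rate will therefore be divided by the estimated-to-true ratio obtained by fitting reactor simulations with known parameters.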